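A microscopist would naturally assume that once a light-operated switch resets, whatever it controls resets too. I've been reading about LOVTRAP, which frees a protein from mitochondria under blue light. The sensor recovers quickly in darkness, yet the protein may remain loose, probably partly because the anchor aggregates. Recapture has to be seen directly.

The wider point I take is that one working step can't vouch for those that follow it.

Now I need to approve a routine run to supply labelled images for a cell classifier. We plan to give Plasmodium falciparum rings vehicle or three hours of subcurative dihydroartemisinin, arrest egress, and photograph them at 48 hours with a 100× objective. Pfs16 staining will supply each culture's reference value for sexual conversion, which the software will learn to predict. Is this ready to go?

Those reference values would let a first step vouch for a whole developmental sequence, which overstates success wherever the sequence breaks off. Pfs16 is my reset sensor, and a recognisable gametocyte is my recaptured protein, although the mechanisms are unrelated. The classifier could learn inflated values for treated cultures and still score beautifully against our labels.

There is direct, if slender, reason to worry. Within the cycle in which rings receive this drug, Pfs16 positivity can increase while gametocyte numbers show no detectable gain. Perhaps some sexual genes come on without development following.

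So I'll change the reference. We'll keep part of each culture in N-acetylglucosamine, without the egress block, and measure its parasitaemia on day 1. On day 4 we'll count only D-shaped or elongated gametocytes per red cell, and divide by that starting value. This becomes the conversion label. The stain gets its own column, headed "marker positivity", and a rise there alone stays unconfirmed.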